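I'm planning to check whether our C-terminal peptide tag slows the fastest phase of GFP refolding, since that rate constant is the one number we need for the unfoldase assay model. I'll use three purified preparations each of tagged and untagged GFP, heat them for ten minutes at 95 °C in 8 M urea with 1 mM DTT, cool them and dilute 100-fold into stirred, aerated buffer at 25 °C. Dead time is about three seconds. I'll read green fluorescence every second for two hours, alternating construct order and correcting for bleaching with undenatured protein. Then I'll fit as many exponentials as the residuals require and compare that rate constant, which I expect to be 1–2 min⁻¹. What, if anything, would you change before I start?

A rate constant of 1–2 per minute means a half-time of about 20 to 40 seconds. A three-second dead time loses at most a tenth of that phase, and one reading per second samples it generously. Two hours should define the slower phases well enough to separate them from it.

Hot urea also produces cyanate, which can carbamylate lysines and alter folding. That is the most credible chemical risk. However, the exposure is short and identical for both constructs, which share the same barrel, so I would expect lower recovery or a common shift in rate more than a spurious tag effect. A common shift would still matter when the number enters the model. Heat can also clip peptides, but ten minutes near neutral pH should leave most tags intact.

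DTT keeps the cysteines reduced, and at 1 mM I would not expect it to reduce much mature chromophore. Even if some needed reoxidising in the aerated buffer, that would take tens of minutes and appear in a slow phase. Dilution leaves 10 µM DTT and 80 mM urea, both too low to matter, and the cooled aliquot will barely change the temperature.

Stirring can encourage aggregation or surface losses, but in dilute protein these should mainly cost amplitude. The excitation light bleaches folded protein, which the native control reasonably represents, and little bleaching should accumulate during the first two minutes.

Fitting thousands of points can make slight drift look like another exponential. A small, slow extra term should hardly move a substantial fast phase, however, and three preparations per construct will show how stable the estimate is.

I would run the experiment as designed, using freshly made urea. My one added check would be to refold a single preparation of each construct after brief acid denaturation, into the same final buffer, to see whether the fast rate carries over to protein that has never met hot urea. I am fairly confident that the tag comparison will be sound, and somewhat less sure of the absolute rate until that check agrees.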